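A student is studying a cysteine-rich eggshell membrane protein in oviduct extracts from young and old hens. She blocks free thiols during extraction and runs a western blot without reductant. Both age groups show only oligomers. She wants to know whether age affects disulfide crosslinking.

**Do the matching lanes establish equal crosslinking?**
No. One disulfide or many can keep a subunit oligomeric.

**What should she run next?**
She should compare ages across a β-mercaptoethanol series, perhaps 0, 1, 4, 10 and 30%, with identical protein concentration, timing and heating. Lightly linked subunits should detach first, so she should compare oligomer/(monomer + dimer + oligomer) where young hens show a mixture.

**Why go beyond the usual dose?**
Standard reducing buffer may only partly reduce such a protein. Her own series must establish which dose is informative.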